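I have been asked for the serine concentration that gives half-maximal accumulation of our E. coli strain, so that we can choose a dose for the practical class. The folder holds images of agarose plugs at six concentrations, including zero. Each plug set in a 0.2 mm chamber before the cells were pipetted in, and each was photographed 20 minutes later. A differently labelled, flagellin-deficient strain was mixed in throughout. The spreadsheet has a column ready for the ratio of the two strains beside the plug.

That ratio would spoil the dose curve. Loading can leave an almost empty band of non-swimmers beside the gel, followed by a plateau. The likely reason, though untested, is an undisplaced liquid layer that only swimmers cross quickly. With a denominator near zero, small differences in loading could outweigh the effect of dose.

My baseline should be the swimmers around the zero-serine plugs. I will trace the gel boundary itself, count cells in parallel bands no wider than 10 µm, and divide each profile by its distant plateau. At each dose, enrichment is the normalized swimmer density divided by the normalized swimmer density at zero serine. I will average this over one fixed window near the edge, subtract one, and fit the result against plug concentration, treating plugs as replicates.

I should also request a swimming mutant lacking Tsr, tested against serine, to control for metabolism.

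The existing images let me check my reasoning. A loading gap should appear even without serine, and the swimmers should have entered it.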